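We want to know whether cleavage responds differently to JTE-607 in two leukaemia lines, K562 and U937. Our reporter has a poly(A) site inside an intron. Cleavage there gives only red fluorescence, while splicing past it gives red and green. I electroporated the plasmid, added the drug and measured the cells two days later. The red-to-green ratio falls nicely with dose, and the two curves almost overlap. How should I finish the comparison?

Repeat the titration with the reporter in the genome. Your curves demonstrate inhibition within each line, but transient delivery can shrink differences between lines, with intronic reporters as well as tandem ones.

Move the cassette into a doxycycline-inducible piggyBac vector with rtTA and a resistance marker. Do likewise for a control lacking the intronic poly(A) site. Electroporate each with transposase to establish three separate pools per line. Allow roughly two weeks of selection, and proceed once an unselected, transposase-free culture stays dark in doxycycline.

Induce all pools together with vehicle or 0.1 to 10 µM JTE-607. Read live red-positive cells when the ratio is steady, usually near 48 hours. For each pool, subtract the matching control from median log2(red/green), then plot the change from vehicle against log dose. The line with greater processing activity should fall more steeply.

Support for this approach is limited, and your lines may really be alike. Check by measuring several endogenous intronic poly(A) isoforms against their full-length counterparts by RT-qPCR at the same doses.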